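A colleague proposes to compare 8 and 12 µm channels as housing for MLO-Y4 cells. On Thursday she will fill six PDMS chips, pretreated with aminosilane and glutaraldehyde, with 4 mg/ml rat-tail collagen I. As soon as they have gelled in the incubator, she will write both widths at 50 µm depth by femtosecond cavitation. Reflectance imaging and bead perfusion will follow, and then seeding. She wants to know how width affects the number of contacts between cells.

The casting needs to move to Wednesday. As drafted, the plan takes freshly gelled collagen to the laser, and channels of this size will close as the bubbles collapse. She would be left with neither width to compare. The same collagen holds its channels open when they are written a day after setting, so the chips should spend 24 hours under buffer first.

Her surface treatment is sensible, as it helps keep the gel attached, but it does not replace that interval. She should also fill a seventh chip alongside the others and use it on Thursday to find the doses for her two widths. That way, the calibration is done in gel of the same age and at the same depth as the experiment.

The readouts are in the right order, since cells would stop the beads. She should begin imaging only after the bubbles have disappeared and use beads of around 0.5 µm. I recommend keeping Thursday's laser slot and having all seven gels set by the same hour on Wednesday.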